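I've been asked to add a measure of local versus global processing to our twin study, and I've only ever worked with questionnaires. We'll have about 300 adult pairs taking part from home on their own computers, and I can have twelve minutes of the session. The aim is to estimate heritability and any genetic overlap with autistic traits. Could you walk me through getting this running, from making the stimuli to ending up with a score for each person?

I'd use Kimchi-Palmer shape matching, where people choose which of two figures resembles a reference. Unreliability caps heritability, and the usual Navon letter scores fluctuate between days, even with many trials.

1. Draw 15 mm squares and triangles from three or four smaller ones. Free-choice trials offer one global and one local match. Single-match trials offer just one, equally often at each level.
2. Build it in Gorilla, or jsPsych if you code, with credit card screen calibration.
3. After practice, interleave 32 trials of each type, identically ordered for everyone. Show a 1,000 ms blank, 250 ms reference, 250 ms blank, then the choices. Ask for first instincts.
4. Exclude near-chance single-match performers and responses below 200 ms. Average free choices (global +1, local -1) as your main score. Also score median local minus global time on correct single-match trials, though its stability is less certain.
5. Pilot twice on 50 people, a week apart, since split-half reliability can mislead. If retest reliability falls below about 0.6, add trials if split-half is also low, or try embedded figures.
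6. Adjust for age and sex, then fit a bivariate twin model in OpenMx. Expect wide intervals on genetic overlap with 300 pairs.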